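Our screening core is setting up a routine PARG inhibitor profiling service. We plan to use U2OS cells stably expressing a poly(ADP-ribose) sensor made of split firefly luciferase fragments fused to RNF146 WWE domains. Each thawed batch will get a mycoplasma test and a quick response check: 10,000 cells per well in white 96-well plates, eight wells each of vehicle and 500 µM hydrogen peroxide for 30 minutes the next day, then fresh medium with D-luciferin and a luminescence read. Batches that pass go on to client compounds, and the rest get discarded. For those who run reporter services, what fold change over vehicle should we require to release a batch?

Before choosing a number, I need to know what a good batch would do in this check. Assuming 100 µL per well, 500 µM peroxide is 50 nmol, or 5 pmol per cell, which is a heavy insult. PARP1 responds within seconds, and poly(ADP-ribose) typically peaks within about ten minutes. With PARG active, the polymer has a half-life of minutes, so after half an hour and a medium change much of the peak may be gone.

The same burst consumes NAD+, of which a cell holds only around a femtomole, and strong PARP activation can drain it and pull ATP down within tens of minutes. Firefly luciferase in living cells depends on that ATP. A severalfold gain in complementation could thus be offset by a comparable loss of light output. Fresh medium removes the peroxide, but rebuilding the nucleotide pools takes hours. If the medium contains 1 mM pyruvate, much of the peroxide will instead be scavenged within minutes, making the dose depend on handling.

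Eight wells per arm would reduce 10% well scatter to about 5% error on the ratio, so replication is ample, but it cannot remove these larger biases. A healthy batch could read near vehicle and be discarded. Reading earlier would help, yet it still would not show that the cells report PARG inhibition, which is the slower accumulation clients are paying to measure.

Any fold cutoff on this peroxide check therefore risks rejecting good cells while leaving the relevant response untested. I would replace the peroxide arm with a saturating dose of a reference PARG inhibitor, such as PDD00017273, under the exact conditions and timing used for client compounds. I would release mycoplasma-negative batches at a Z′ of at least 0.5 against vehicle, which works out to about twofold with 5% well scatter or fourfold with 10%, and confirm on the first few thaws that this is attainable before discarding any.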